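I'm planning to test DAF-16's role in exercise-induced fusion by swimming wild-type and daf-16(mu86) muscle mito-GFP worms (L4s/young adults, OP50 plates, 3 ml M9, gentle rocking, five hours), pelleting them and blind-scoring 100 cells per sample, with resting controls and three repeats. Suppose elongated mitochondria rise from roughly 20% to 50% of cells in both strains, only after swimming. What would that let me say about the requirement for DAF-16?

If I wrongly concluded that DAF-16 was dispensable, what could the resting controls have missed? My first thought is unequal exercise, since rocking doesn't guarantee that mutants swim as hard as wild type. But weaker swimming would tend to create an apparent mutant defect, and here both strains rise by 30 points. To conceal a partial defect, mutants would need to work substantially harder, or five hours would need to saturate the response. Neither could rescue a response that absolutely required DAF-16, because mu86 is effectively a null.

I also wonder whether something accompanying swimming causes the elongation. Fasting could, but flooding OP50 plates leaves food available, and shallow, rocked buffer should stay aerated. Brief pelleting seems unlikely to elongate mitochondria in that many cells, since handling stress more often fragments them.

I would conclude that DAF-16 is not required for swimming-induced mitochondrial elongation in body-wall muscle at this age and under this five-hour protocol. I'd report the difference between the strains' increases with its confidence interval, since a modest contribution or an effect on speed remains possible. I'd describe the elongation as consistent with fusion, because reduced fission can produce the same shape.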